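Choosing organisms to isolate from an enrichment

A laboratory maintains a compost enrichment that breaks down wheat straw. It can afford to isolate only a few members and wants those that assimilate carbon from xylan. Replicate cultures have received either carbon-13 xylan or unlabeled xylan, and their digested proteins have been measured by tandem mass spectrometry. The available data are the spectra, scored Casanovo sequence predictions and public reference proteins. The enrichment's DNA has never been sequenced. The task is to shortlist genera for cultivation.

The shortlist depends on attaching label to the right sequences, and the decisive choice is which predictions enter the database. Unfiltered output may hold about ten errors per correct sequence. Some errors preserve a real peptide's mass while changing a few residues. Since they were derived from the spectra, they can outscore that peptide and the decoys alike. Its label then goes to the wrong genus or to none, and rejecting the match later does not reinstate the true one. Excluding these rivals beforehand can gain more correct identifications than it sacrifices.

1. Take predictions from the unlabeled cultures. Sequencing tolerates about 5% carbon-13 but fails by about 25%, so heavily labeled material alone is insufficient. Measure heavily labeled samples mixed equally with unlabeled peptides, rerunning them if necessary.
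2. Pool the predictions and retain scores above 0.99.
3. Search them as intact peptides, with cleavage disabled, at a 1% false discovery rate. Quantify incorporation with MetaProSIP.
4. Repeat the entire search at several cutoffs and inspect spectra that change assignment. Select the cutoff giving the most labeled peptides that occur in at least two samples and match plausible reference organisms. Trimming an earlier result cannot reveal the gains.
5. Add tryptic peptides from an absent organism and estimate the false discovery proportion as E(1 + 1/r)/(T + E). Here E and T count foreign and target identifications, and r is the database's foreign-to-target ratio. Aim for about 1%. Also track peptides matching no reference, since nearly correct variants escape this test.
6. Assign taxa by lowest common ancestor, equating leucine with isoleucine and requiring three replicated peptides per taxon. Run similarity searches on labeled peptides with missing or surprising assignments.

Shortlist the genera with consistent incorporation, remembering that rare consumers may be missed. Support for 0.99 is limited to defined or enriched communities analyzed with Casanovo 3.5 and MS-GF+, so rely on step 4 when conditions differ.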